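Dear student,

Overnight dialysis is meant to put two proteins into identical buffer before their binding is measured. But concentrated oxygen-carrying haemoglobin, dialysed cold without a reducing agent, can emerge unable to bind a genuine partner. It probably generates oxidants that damage it. A preparatory step thus gives unchecked chemistry time to alter the very property under study, which brings me to your proposal.

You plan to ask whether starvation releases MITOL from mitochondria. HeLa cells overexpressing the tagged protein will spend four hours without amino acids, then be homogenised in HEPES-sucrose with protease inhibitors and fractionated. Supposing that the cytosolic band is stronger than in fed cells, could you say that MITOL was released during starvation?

Your homogenate is the dialysis bag, and membrane attachment is the property at risk. Tagged MITOL, for all its four membrane spans, can detach substantially during fractionation even from unstressed cells. Starvation might merely change how much comes off afterwards, and you would place in the cell an event that happened on the bench.

The probable culprit is the extracting ATPase p97, so your protective additive should be its inhibitor, NMS-873, rather than a reductant. Use 10 µM in the lysis buffer, without pretreating cells. Work quickly on ice, remove nuclei, and spin at 3,000 × g and 100,000 × g. That combination yields usable fractions, but we don't know how much is owed to the drug, so include vehicle for both fed and starved samples. Claim release only if the difference survives inhibition and shows up in images of intact cells.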